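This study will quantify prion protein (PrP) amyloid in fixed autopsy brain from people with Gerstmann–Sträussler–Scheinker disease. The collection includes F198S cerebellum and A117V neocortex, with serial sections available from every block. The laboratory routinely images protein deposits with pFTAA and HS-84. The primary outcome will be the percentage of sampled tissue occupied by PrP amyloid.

Both dyes label A117V plaques, yet can miss F198S cerebellar cores and highlight probable amyloid-β (Aβ) around them, even where tau is absent. Because the evidence is sparse, we will validate each variant and region separately. Neighbouring sections will define cores by thioflavin S and mid-region PrP immunostaining, and every donor will be stained for Aβ. A dye will qualify only by reproducing those cores, and F198S measurements will default to thioflavin S. We will report 100 × confirmed core area / sampled tissue area, excluding Aβ rims.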